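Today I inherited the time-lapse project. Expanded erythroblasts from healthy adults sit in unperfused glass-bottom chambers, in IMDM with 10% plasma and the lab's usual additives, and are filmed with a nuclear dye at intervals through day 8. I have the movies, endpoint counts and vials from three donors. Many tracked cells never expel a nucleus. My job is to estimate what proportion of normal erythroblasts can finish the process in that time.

I can score these movies, but every one shows behavior in IMDM. That base is far from blood in its nutrients and salts, and I cannot count on the plasma to correct it. Cells that I label incapable might finish in human plasma-like medium (HPLM), where day 8 enucleation can be around twofold higher. More tracking would never expose that.

So I need neighboring chambers of IMDM and HPLM for each donor, with matching density, dye and illumination. I will put 3 U/mL erythropoietin, 2% human serum and 500 µg/mL holo-transferrin in both, since that is all HPLM needs, and feed on days 3 and 6.

Cell numbers may rise too, so alongside extrusion events I want the final viable count times the enucleated fraction, over the number loaded. I must avoid counting expelled nuclei as cells, and I will check the endpoints on cytospins.

The evidence behind HPLM is slim, so my own chambers will have to settle it. Meanwhile, I will label the estimate "IMDM, day 8" and note that the base probably lowers it.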